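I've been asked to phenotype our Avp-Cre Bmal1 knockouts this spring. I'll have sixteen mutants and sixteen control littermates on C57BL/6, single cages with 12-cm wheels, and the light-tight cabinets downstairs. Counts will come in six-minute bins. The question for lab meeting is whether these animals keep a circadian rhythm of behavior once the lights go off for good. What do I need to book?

Wheel rhythms in this kind of mutant can disappear late. In one Avp-Cre BAC line, housed as ours will be, most mice show split, long-period activity and then lose detectable rhythmicity after about 10 to 20 dark days. A minority keep it. A two-week booking could therefore give me the wrong answer.

Most also appear to hold on to a weak rhythm under motion sensors. Why? It could be the assay itself. It could also be that every readout fades, and the gap comes from different cohorts scored over different windows. That isn't settled, but I need matched conditions either way. Results also vary from lab to lab, so I'll test our colony directly.

1. I'll randomize each genotype to cages with or without wheels, and put a motion sensor on every cage.
2. I'll give everyone the same light-dark schedule and release them into darkness together.
3. About four weeks would do for the genotype comparison, but I'll take five for the colony check.
4. I'll run a periodogram on each mouse's last 7 days and locate any loss on its actogram. That window is workable, though not proven best, and may miss faint rhythms. I'll also score the last 14 days and the first 7 and 14.
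5. I'll verify that controls come out rhythmic and that mutants run enough to score.
6. I'll report the fraction still rhythmic by genotype, stating assay and window.

If most mutants lose wheel rhythms while most wheel-free mutants stay rhythmic over identical days, the assay matters and I'll present both. If both groups fade, or both fail only in short windows, I'll keep timing and windows matched without blaming wheels. If rhythms persist throughout, either assay will serve. None of these outcomes shows whether the central clock stops, so my claims will concern behavior.

I'm booking thirty-two sensors and five weeks of darkness.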